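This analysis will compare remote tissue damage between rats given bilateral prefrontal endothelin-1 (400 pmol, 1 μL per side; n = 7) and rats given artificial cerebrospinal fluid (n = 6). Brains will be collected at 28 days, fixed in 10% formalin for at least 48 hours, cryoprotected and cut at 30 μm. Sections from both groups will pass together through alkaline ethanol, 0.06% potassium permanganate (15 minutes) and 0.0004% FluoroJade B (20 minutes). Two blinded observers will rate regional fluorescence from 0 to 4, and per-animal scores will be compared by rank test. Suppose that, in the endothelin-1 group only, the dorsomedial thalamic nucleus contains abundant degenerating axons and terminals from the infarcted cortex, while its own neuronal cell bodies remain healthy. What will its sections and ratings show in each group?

I first need to ask whether FluoroJade B requires a dying cell body. It doesn't: it also stains degenerating axons and terminals, so healthy thalamic neurons do not imply a blank nucleus. Degenerating material is stipulated to be present at 28 days, so clearance isn't an issue either.

Could processing erase such fine structures? Formalin crosslinks them in place, and cryoprotection limits freezing damage. Alkaline ethanol extracts some lipid, but the dye's labelling of degenerating processes survives this standard pretreatment. Permanganate gives me more pause, because the oxidation that suppresses background can also weaken specific staining. To change the result, though, it would have to remove nearly all the contrast from abundant debris. At 0.06% for 15 minutes, followed by 0.0004% dye, these are ordinary conditions, and I would expect some dimming at worst.

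Could something else glow? Formalin produces autofluorescence, retained red cells can fluoresce, and reactive glia sometimes take up the dye. Fixation background should be similar in both groups and is reduced by the permanganate, while vessels are recognisable by shape. Glial labelling might add to the lesioned group's signal, but it would not hide the terminals or reverse the difference. Needle injury in controls should produce little thalamic degeneration compared with an infarct.

I therefore expect the endothelin-1 sections to show bright green puncta and fine, beaded or fragmented fibres through the dorsomedial neuropil on both sides, with healthy cell bodies unstained, perhaps appearing as dark gaps. Controls should show faint background. Since the observers rate regional fluorescence, my rough expectation is 2 to 4 after endothelin-1 and 0 to 1 in controls, a separation the rank test should detect. I would report this as remote axonal and terminal degeneration, since the higher ratings would not mean that thalamic neurons had died.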